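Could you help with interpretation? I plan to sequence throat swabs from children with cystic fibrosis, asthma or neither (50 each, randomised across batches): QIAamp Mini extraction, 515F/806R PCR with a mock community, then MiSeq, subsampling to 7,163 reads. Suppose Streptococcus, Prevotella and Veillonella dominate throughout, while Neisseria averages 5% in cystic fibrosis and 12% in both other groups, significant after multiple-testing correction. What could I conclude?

You could conclude that all three groups share the same dominant throat genera, and that cystic fibrosis is associated with a lower relative abundance of Neisseria, about seven percentage points below both other groups. Asthma shows no such reduction.

With universal primers, it is natural to wonder whether DNA from the kit or PCR reagents contributed. That matters most when samples contain very little template, whereas throat swabs normally carry plenty. Streptococcus, Prevotella, Veillonella and Neisseria are also characteristic throat residents, unlike typical reagent contaminants such as Ralstonia or Bradyrhizobium. To dilute Neisseria from 12% to 5%, contaminants would have to supply nearly 60% of the cystic fibrosis reads, which does not fit with ordinary throat genera dominating throughout. Randomisation also spreads any contaminated batch across the groups. Reagent DNA is therefore not a credible explanation for this result.

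Your depth is ample for the comparison, since 5% and 12% correspond to about 360 and 860 reads per sample, and the difference survives correction with 50 children per group.

Report it as an association in proportions, since the design does not measure absolute numbers or separate the disease from its treatment. Suitable wording would be: "Children with cystic fibrosis shared the dominant throat genera of asthmatic and control children but had a lower relative abundance of Neisseria (5% versus 12%)."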